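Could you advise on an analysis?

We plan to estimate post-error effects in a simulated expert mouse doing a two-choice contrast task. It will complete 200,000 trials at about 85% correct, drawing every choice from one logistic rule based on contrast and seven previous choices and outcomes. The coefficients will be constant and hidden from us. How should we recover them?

You might fear a shortage of errors, but about 30,000 is ample.

Summarising many trials together does risk losing one component's effect among others, as a thawed cartilage microtissue's living core hides its dead surface in a viability count. That requires components that differ. Real mice have them, because disengaged, one-sided spells can turn switching into pooled repetition, with flat positive error weights and repetition growing over error runs. They call for a latent-state model.

Your subject follows one unchanging rule, so there is no second state to separate. Fit an ordinary logistic regression to all trials, with contrast and seven lags each of rewarded and unrewarded choices. Code right as +1 and left as −1, and read negative error weights as switching.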